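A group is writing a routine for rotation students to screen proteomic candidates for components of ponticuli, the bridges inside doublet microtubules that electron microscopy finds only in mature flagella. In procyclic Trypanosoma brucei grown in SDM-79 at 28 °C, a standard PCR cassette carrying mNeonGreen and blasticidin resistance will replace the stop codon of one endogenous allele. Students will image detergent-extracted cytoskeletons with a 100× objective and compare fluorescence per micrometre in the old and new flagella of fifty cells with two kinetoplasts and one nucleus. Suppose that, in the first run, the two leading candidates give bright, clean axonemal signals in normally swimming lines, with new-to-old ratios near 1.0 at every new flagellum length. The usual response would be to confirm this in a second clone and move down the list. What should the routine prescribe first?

A ponticulus component should be scarce in the growing flagellum, so a ratio near 1.0 appears to exclude both candidates. The fluorescence, however, reports where the product of one engineered allele is bound. It reveals neither the untagged protein nor whether a bridge has formed.

Optical explanations fit poorly. Overlap with the old flagellum could inflate some measurements, but hardly at every new flagellum length. Detector saturation could flatten bright signals, but would be evident in the existing pixel values. Slow fluorophore maturation would dim newly made protein, and extraction of loosely bound protein would most plausibly deplete the immature axoneme, both lowering the ratio. Gross misfolding is unlikely given the clean localisation, although normal swimming says little while an untagged allele remains.

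The construct raises a more serious concern. A standard cassette inserted at the stop codon separates the coding sequence from its own 3′ untranslated region and substitutes a foreign one. Trypanosomes transcribe genes polycistronically and rely heavily on that region to control the amount and timing of expression. If ponticuli appear late because their subunits are scarce while the flagellum grows, the tagged allele could supply protein too early and load it into the new axoneme. A true component would then give bright, correctly located signal at a ratio of 1.0, just like an ordinary axonemal protein. Both candidates received the same substitution, so their agreement offers no reassurance, and a second clone would reproduce it.

The candidates may still be ordinary axonemal proteins, and mistimed expression remains only a risk. It is nevertheless clear that recloning cannot distinguish these readings, and the routine could otherwise discard the very proteins it seeks. It should first prescribe retagging both candidates at the endogenous locus with the native 3′ untranslated region retained, most simply at the N terminus, and repeating the same measurement. A candidate that now favours the old flagellum stays, while one that again gives a ratio near 1.0 moves down the list.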